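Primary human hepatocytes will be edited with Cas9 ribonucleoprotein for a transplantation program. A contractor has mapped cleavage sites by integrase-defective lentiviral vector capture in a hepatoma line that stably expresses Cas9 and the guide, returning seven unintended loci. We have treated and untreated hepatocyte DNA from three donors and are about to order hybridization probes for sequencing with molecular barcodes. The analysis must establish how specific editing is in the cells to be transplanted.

The probe set will cover computationally predicted sites as well as the seven captured loci. We will search the genome for matches with up to three mismatches in the 19 PAM-proximal bases and retain them regardless of their hepatoma results.

Continuous Cas9 expression does not make the contractor's list complete. Vector trapping can overlook rare breaks, and hepatocytes given a brief dose may favor different sites. Seven negative results could therefore coexist with real editing elsewhere, and barcoding cannot reveal a locus that has no probe.

We will sequence the full set deeply in hepatocytes treated under the intended conditions, estimate background per locus from matched untreated DNA, and confirm faint signals across donors. Confirmed sites will be retested with high-fidelity Cas9, alongside on-target editing and viability.

Results will state nomination sources, sites assayed per nuclease and detection limits. Because little is known about how often discovery screens miss sites, we will flag any positives found only by prediction. Unlisted loci and large structural changes remain outside this analysis.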